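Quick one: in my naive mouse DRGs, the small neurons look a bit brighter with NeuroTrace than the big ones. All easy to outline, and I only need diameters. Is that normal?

Yes, that's normal. Small DRG neurons tend to have densely packed Nissl substance, while large ones have clumps separated by neurofilament-rich cytoplasm, hence the classic "small dark" and "large light" classes. Since you can outline them all, go ahead and measure.

1. Use only profiles with a clear nucleus, ideally with a nucleolus, because glancing cuts underestimate size.
2. Trace the soma without its satellite cell rim, and calculate diameter as twice the square root of (area divided by pi).
3. Sample sections at least 50 µm apart to avoid measuring a cell twice.

If you automate the outlines, check that the threshold doesn't trim the paler large cells.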